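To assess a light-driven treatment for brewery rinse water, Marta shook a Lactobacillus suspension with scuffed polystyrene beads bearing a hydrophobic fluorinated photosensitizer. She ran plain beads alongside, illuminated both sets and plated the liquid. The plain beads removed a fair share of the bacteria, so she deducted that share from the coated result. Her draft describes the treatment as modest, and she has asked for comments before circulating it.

The deduction may be selling the treatment short. It presumes that coated beads collect as many bacteria as scuffed polystyrene does, yet the coating covers that polystyrene. Hydrophobic fluorinated layers can cut such losses to almost nothing, in which case Marta has deducted real kills.

I would repeat the work with a foil-wrapped partner for each bead type, using at least three flasks per condition and identical bead roughness, loading, shaking, temperature and timing. Express every result as log10(initial count / final count). Take lit minus wrapped for the coated beads, and do likewise for the plain beads. Subtract the second difference from the first. Provided the losses act independently, this isolates photosensitization from both adhesion and lamp damage.

Should the wrapped coated flasks hold steady and the two plain sets match, she can claim essentially the full drop and mention the plain-bead loss separately. Support for low adhesion is slim and may not extend to Lactobacillus. A sizeable drop in the wrapped coated flasks would call for recovering and plating bead-bound cells to compare total survivors.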